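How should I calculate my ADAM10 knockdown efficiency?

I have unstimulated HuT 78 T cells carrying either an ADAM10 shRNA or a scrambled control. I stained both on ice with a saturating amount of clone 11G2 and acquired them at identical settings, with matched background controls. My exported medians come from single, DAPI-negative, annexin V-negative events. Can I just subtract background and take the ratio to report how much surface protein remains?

Yes, you can. Comparisons with 11G2 become unreliable when one population exposes phosphatidylserine, as apoptotic cells do, because that lipid probably brings the epitope too near the membrane to be bound. Both of your populations are annexin V-negative, so that concern does not apply.

Calculate the percentage remaining as 100 × (knockdown median − knockdown background) / (scrambled median − scrambled background), and subtract it from 100 for knockdown efficiency. Do this for each independent replicate, then report the mean and spread along with your gating.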